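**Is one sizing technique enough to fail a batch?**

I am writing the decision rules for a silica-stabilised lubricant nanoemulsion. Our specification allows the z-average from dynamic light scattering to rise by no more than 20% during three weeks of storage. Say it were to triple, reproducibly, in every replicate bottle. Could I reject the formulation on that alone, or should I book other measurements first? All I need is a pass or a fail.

**Best answer:** Judging storage by the z-average is standard, and its weakness is that it can stay almost level while a particle-stabilised nanoemulsion coarsens for weeks. That is why a flat result deserves checking against the full distribution from analytical centrifugation. The danger there is a false pass, though. In your case the z-average would already show reproducible growth far beyond the limit, and any extra growth that it missed would leave the verdict the same. Skip the additional booking and reject the formulation if it triples.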